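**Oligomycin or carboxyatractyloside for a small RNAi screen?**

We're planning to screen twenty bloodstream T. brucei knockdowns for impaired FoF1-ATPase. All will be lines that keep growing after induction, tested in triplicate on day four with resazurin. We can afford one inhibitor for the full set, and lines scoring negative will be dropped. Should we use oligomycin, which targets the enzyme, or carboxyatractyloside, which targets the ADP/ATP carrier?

**Best answer**

You'll be clearing candidates on an outcome well downstream of the thing you care about. Where a small working fraction can sustain that outcome, large losses barely register. Hearing researchers meet something similar: an old mouse's ear can emit nearly normal sounds despite losing many of the cells that generate them, possibly because the survivors suffice.

Your growing lines could likewise be living on a remnant of their ATPase. Unless the drug separates them sharply from controls, you'll drop true positives.

Use carboxyatractyloside. Even strong subunit depletion only about halves oligomycin's EC50, so milder defects can vanish in the scatter. Blocking the carrier can give a tenfold or much larger shift. Perhaps depleted cells can't cope with restricted ATP delivery, but that is unproven, and few lines have been examined.

Pilot on an OSCP knockdown, checking solubility because intact cells need up to millimolar doses. Put induced and uninduced cells on one plate with ten threefold-spaced doses and their own drug-free wells. Set your EC50-ratio threshold from parental variation, then blot hits for both assembled ATPase and carrier.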